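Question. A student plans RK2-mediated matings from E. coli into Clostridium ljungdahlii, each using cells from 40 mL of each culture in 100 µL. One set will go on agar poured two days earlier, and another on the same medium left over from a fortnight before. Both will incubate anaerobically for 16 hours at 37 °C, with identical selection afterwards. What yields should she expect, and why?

Model answer. The sets differ in how readily the surface absorbs liquid, and the process being measured depends on contact. Where water lingers, cells probably drift apart, and where it soaks away they are probably held against their neighbours.

The leftover plates have had a fortnight to lose water, so she should expect more transconjugants from them, of the order of two per million recipients. The newer plates should give fewer, although the size of the gap is not well established. Treating the sets as replicates would make a systematic difference look like erratic conjugation.

She should run every mating on dry agar, either aged for two weeks or left unsealed and inverted at 37 °C for one to two days, and made anaerobic before use. She should keep her large harvest and 100 µL volume, leave the plates unbagged, and let the mixture dry completely.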